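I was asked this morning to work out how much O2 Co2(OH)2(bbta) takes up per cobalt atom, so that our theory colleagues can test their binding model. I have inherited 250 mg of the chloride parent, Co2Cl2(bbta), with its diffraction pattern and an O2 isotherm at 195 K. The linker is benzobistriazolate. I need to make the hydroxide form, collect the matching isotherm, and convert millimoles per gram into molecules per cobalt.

I should do the exchange with a large excess of aqueous ammonia. My final ratio assumes that everything I weigh is framework. KOH has precedent, but it can form substantial Co(OH)2, probably by pulling cobalt off the linker, and excluding air would not stop that. If a tenth of my sample were nonporous, my ratio would be about a tenth low, and we might blame inaccessible sites. Ammonia at 1 M supplies only about 4 mM hydroxide and replenishes it as it reacts.

First I will desolvate the parent and take a fresh diffraction pattern. I will put 200 mg in 200 mL of 1 M ammonia for 24 hours at room temperature, filter, and do that twice more with new solution. Next come three days in room-temperature water, changed daily, or longer if the liquid stays basic. After filtering and rinsing with methanol, I should have a yellow-orange powder. I will activate it under vacuum at 160 °C for 12 hours and handle it under nitrogen from then on.

Labs have had mixed outcomes, and these conditions may not be optimal, so my batch needs its own checks. Chlorine analysis will tell me whether I need a fourth soak, but it cannot establish purity. For that I will look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Fluorescence can bury weak peaks and amorphous material will escape notice, so I also want CHN values close to the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen would suggest inorganic matter or water. I expect one O–H stretch around 3650 cm⁻¹ and a BET area of roughly 1500 m²/g.

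Only then will I collect the isotherm and divide its loadings by 6.45 mmol of cobalt per gram.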